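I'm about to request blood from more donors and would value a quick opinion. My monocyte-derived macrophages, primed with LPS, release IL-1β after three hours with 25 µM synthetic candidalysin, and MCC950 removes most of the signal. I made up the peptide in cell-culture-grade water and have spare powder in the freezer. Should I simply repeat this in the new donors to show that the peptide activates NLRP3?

Water-reconstituted candidalysin is often largely microparticles, which mask its potency and can themselves trigger NLRP3. More donors could simply reproduce that artefact.

Dissolve your spare powder directly in neat DMSO, using 302 µL per net mg for 1 mM. Titrate from 0.1 to 10 µM, concentrating on 1 µM and below, with 1% DMSO throughout and LDH measured alongside. Inspect both preparations at 200×, then repeat MCC950 on each. Inhibition only where particles are present suggests an artefact. Results differ between labs and may differ in primary cells, so run this comparison first.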